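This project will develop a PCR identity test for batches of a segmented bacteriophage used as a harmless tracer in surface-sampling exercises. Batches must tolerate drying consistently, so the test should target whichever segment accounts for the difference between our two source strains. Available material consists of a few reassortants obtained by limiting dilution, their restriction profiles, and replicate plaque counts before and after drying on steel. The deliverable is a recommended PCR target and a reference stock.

Target selection will follow verification of the reassortants. Matching restriction profiles directly to recovery could yield a test for an irrelevant segment, because a nominal clone can contain a considerable second population or mutations that the enzymes do not reveal. Their frequency in this phage is unknown and will be checked directly.

1. Sequencing has first priority. Every segment will be sequenced from the lysates actually dried and from both source stocks. Raw data will be examined at each parental difference. A segment showing both alleles at several positions will mark the lysate as mixed, whatever the consensus or the remaining segments show.

2. Defined blends of the source strains will establish the smallest detectable minority for each segment. The customary Sanger figure of roughly 15–25% will serve only as a guide to choosing blends.

3. For each tolerant lysate, we will compute f = (observed − low)/(high − low), the tolerant subpopulation needed to account for its recovery. Inputs will be linear surviving fractions, using the lysate's lower confidence bound and the two parental values. Mixture will be rejected as an explanation only where f is clearly above the measured limit. Counts will be made without regrowth and below saturation, since either could let rare phage dominate.

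4. Retesting is the main confirmation. Each informative lysate will be plaque-purified again, and several descendants will be genotyped and dried. Discordant descendants will be treated as evidence of mixture.

5. All sequence changes relative to the source strains will be recorded. Because descendants retain their founder's mutations, isolates from separate crosses and the reciprocal genotype will be compared. Any shared variant will be sought in the source stocks.

Primers will be designed, and a sequenced subclone banked, only if drying tolerance consistently accompanies one segment in verified clones. Otherwise the report will identify a tentative target and explain that mixed populations and additional mutations have not been excluded.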